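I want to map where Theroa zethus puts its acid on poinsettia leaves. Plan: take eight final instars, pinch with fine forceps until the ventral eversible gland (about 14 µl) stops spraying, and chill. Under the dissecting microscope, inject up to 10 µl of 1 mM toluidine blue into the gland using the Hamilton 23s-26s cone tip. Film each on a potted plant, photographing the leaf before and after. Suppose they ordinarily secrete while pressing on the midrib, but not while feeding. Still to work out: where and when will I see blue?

Your dye will report wherever the gland's contents land, so the main question is whether a loaded gland still discharges normally. Ten microliters fits within an emptied 14 µl reservoir, and the cone tip, roughly half a millimeter across, is reasonable for easing into the opening of a final instar under the microscope. A tear could send dye into the body or cause leakage, but you would probably notice spreading blue under the cuticle or dribbling before the larva reached the plant. That might cost you an animal without misleading you about the rest.

Emptying and refilling also dilutes the acid. This could weaken the damage to the midrib and make larvae press for longer or take longer to start feeding. To spoil the map, however, it would have to change where they discharge or stop them altogether, and there is little reason to expect either once they have recovered from chilling. Just avoid treating their pressing times as normal values.

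I also considered whether the color would show. Toluidine blue remains blue in aqueous organic acid, particularly as diluted as this will be, and 1 mM is roughly 0.3 mg/mL, a strongly colored solution. Even after a few-fold dilution, small droplets should leave visible marks on the pale midrib, although the thinnest smears may need magnification.

You should therefore see blue on the midrib at the spots where each larva pressed the underside of its first thoracic segment, appearing during those bouts and before it feeds farther out on the leaf. The body may hide each mark until the larva shifts, so match the final photographs to the pressing positions on film. Expect a patch or short series of patches, perhaps with slight spreading along the vein, and essentially no fresh blue along the chewed edges.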